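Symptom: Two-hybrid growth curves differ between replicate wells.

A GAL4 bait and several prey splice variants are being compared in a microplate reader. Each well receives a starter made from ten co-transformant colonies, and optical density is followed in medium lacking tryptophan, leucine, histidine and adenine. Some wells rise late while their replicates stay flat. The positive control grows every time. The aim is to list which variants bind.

Start every well from a single colony, and test 50–100 colonies per variant. An authentic interaction may switch on reporters in only 5–20% of co-transformants. At 5%, about 60% of ten-colony starters contain no responder, while the rest contain few responding cells. Requiring matching curves can therefore reject a real binder.

1. Inoculate each colony lightly into reporter medium and into medium selecting only for the plasmids.
2. Run just as many colonies of both empty-vector controls.
3. Apply one growth threshold and reading time throughout, and check growers for blue color on X-α-Gal reporter agar.
4. Report responders over viable colonies instead of averaging curves, and compare with controls by Fisher's exact test.
5. List a variant as interacting if its excess reappears in a new transformation, and check rare responders biochemically. For zero responders, write "not detected" with an upper bound of about 3/n.

Support for those percentages is limited and comes from agar assays, so patch the same colonies on plates to check your liquid readout.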